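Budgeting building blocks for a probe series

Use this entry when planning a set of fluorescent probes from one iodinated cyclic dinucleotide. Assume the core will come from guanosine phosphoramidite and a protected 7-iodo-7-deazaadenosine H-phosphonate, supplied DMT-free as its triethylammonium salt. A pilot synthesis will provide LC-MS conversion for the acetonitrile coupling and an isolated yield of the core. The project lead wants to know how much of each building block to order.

1. Begin the pilot with dichloroacetic acid/pyridine treatment, although no DMT group is present. The salt as supplied couples poorly, even with ethylthiotetrazole or surplus pyridinium trifluoroacetate, so a direct pilot would inflate the order.
2. For each mmol of salt, use 12 mL of dichloromethane, 10 mmol of water and about 9 mmol of the acid (6% in dichloromethane). Stir for 10 minutes, then add about 18 mmol of pyridine to quench it.
3. Evaporate, and co-evaporate three times with anhydrous acetonitrile, because water destroys amidite. Omit any wash, as the leftover pyridinium dichloroacetate is probably your activator.
4. Check that the residue dissolves in anhydrous acetonitrile at about 0.4 M. Add 1.3 equivalents of amidite solution, diluting to about 0.1 M, and stir for 10 minutes at room temperature. Treated material needs no added activator.
5. Oxidize with 3 equivalents of tert-butyl hydroperoxide for 30 minutes to stabilize the linkage, then finish the core normally.
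6. Divide the moles of core required by the pilot's overall fractional yield. Order that much H-phosphonate and 1.3 times as many moles of amidite, and write the treatment into the production procedure.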